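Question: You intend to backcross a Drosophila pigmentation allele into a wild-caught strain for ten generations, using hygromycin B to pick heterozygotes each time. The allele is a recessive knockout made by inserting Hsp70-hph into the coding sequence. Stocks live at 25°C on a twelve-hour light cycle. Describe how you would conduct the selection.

Model answer: Recombination will not separate marker from mutation, because the marker is the mutation.

The weak point is relying on a conditional promoter outside the conditions that activate it. Its residual activity may protect only some individuals, probably because output is marginal, and any shortfall recurs at every round of selection.

In this scheme, single-copy carriers could die on hygromycin in each generation until the line is lost. Weakening the drug could admit non-carriers as parents and lose the allele that way.

Although unheated Hsp70 cassettes can work with G418, puromycin and blasticidin, hph should be assumed to need induction. In every generation, heat the vials to 37°C for 30 minutes a day after adding parents, then every second day through day 7.

The requirement also varies with insertion site, so begin by testing the cross and the wild strain on graded doses and vehicle, both with and without heating. Choose the lowest dose that kills the wild strain completely while the cross gives roughly half its equally treated vehicle yield, with PCR confirming that survivors carry the allele.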